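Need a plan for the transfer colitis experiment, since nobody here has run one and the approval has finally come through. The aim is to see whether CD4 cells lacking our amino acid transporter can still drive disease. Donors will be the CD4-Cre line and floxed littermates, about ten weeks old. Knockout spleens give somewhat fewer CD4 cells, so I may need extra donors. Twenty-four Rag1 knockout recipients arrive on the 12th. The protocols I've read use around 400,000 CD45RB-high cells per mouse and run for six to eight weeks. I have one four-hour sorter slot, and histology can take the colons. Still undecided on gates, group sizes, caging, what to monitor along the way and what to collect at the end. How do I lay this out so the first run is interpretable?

I'd run ten recipients with control cells, ten with knockout cells and four with PBS.

1. Acclimatize recipients for one to two weeks. Sex-match donors, mix groups within cages, and ask about Helicobacter status, since flora strongly affects onset.
2. Aim for six million sorted cells per genotype. Budget roughly five control and seven knockout donors, pooling spleens and nodes, and check yields beforehand. Check deletion then too, in naïve and CD44-high CD4s separately, since undeleted cells can fill the CD44-high subset even in young donors.
3. Enrich CD4s by negative selection first, or four hours won't suffice. Gate live CD4-positive, CD25-negative, CD44-low singlets within the brightest 40% for CD45RB. Set gates on controls, apply them to both, and check purity.
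4. Inject 400,000 viable cells intraperitoneally in 200 µl PBS. If short, reduce recipients and keep doses equal.
5. Record weight, stool and condition twice weekly, then daily once signs appear, following your approved endpoints. Bleed at three weeks to check engraftment.
6. Harvest groups together when controls are clearly ill, usually at six to eight weeks. Record colon weight and length, and fix proximal, middle and distal segments for blinded scoring as your primary outcome.
7. Count donor T cells in spleen, mesenteric nodes and remaining colon, staining for IFNγ and IL-17A after restimulation, plus Foxp3 and Ki67.

Those counts help separate failed expansion from failed effector function. Freeze input and sorted recovered donor cells too, and compare them by genomic qPCR for the floxed exon. If mutants expand poorly, rare undeleted cells can take over in Rag hosts, and colitis then wouldn't show that the transporter is dispensable.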